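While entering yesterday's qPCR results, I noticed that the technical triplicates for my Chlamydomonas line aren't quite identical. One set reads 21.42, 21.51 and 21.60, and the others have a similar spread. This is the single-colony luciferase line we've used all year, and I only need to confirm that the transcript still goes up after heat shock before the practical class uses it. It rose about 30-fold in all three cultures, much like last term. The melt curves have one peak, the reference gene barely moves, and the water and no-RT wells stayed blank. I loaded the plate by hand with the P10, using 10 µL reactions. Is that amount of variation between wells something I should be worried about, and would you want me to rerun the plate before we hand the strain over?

No, that spread is normal, and I wouldn't rerun the plate. Your triplicate has a standard deviation of 0.09 cycles, comfortably inside the usual guideline of about 0.2, and is good for hand-pipetted 10 µL reactions.

The highest and lowest wells differ by about 13% in apparent template, whereas a 30-fold induction is nearly five cycles. You saw it in all three cultures, it matches last term, and your controls are clean.

Average each triplicate, record the result and hand the strain over.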